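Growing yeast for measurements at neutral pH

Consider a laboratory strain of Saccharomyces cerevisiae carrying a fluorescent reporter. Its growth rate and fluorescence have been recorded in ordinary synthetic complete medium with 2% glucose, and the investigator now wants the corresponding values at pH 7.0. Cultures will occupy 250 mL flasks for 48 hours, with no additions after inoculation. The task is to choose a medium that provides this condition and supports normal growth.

Provide nitrogen as 2.5 g/L ammonium sulfate together with 2.5 g/L urea, and keep the buffer very dilute. Ammonium use lowers pH and urea use raises it, so the combination removes much of the drift.

The simpler options each have a drawback. Ordinary medium falls to around pH 3.4. Complete substitution with urea can prolong lag and depress growth rate. Citrate-phosphate strong enough to restrain ammonium medium also inhibits the cells, with a long lag appearing at only about 35 mM at neutrality.

Combine the two nitrogen sources with 1.7 g/L yeast nitrogen base free of amino acids and ammonium sulfate, 20 g/L glucose and the amino acid supplement. Add disodium phosphate to 16.5 mM and citric acid to 1.8 mM. Bring the finished medium to pH 7.0 with either component, then filter it, as urea is heat-sensitive.

Growth should be normal, with pH declining by about 0.3–0.5 units. Because few strains have been examined, confirm growth against an unbuffered culture and measure pH early, midway and at harvest. Stricter tolerances may require automatic titration.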